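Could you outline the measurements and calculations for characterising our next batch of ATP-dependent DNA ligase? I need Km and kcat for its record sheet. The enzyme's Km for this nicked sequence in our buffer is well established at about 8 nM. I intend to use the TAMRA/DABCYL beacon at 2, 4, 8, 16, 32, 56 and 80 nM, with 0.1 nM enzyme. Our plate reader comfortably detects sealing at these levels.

Run the series you propose and fit all seven concentrations. It brackets Km and reaches ten times that value, where the rate is about nine-tenths of Vmax. The lagging traces and falling rates that can mislead people in beacon assays arise from roughly 300 nM upward. Your highest well holds 80 nM, so the standard treatment applies.

1. Prepare enzyme-free dilutions of nicked beacon and sealed beacon across your working range. For the sealed version, anneal one continuous strand in place of the two short strands. Match the buffer, volume, temperature and reader settings to those of the reactions.

2. Plot fluorescence against concentration for each standard and take its linear slope, in fluorescence per nM. You need both because the substrate already gives appreciable signal, and each ligation swaps one nicked molecule for one sealed molecule.

3. Set up replicate reactions in your established buffer, keeping ATP and MgCl2 the same in every well. Bring the plate to temperature before adding ligase. Your 0.1 nM enzyme is suitably far below even the lowest substrate concentration.

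4. Start reading immediately after mixing, at 5-second intervals. Fit a line to the early part of each trace, within roughly the first tenth of substrate conversion. The most dilute wells will pass that point soonest.

5. Convert each slope to nM per second with v = initial fluorescence slope/(sealed calibration slope − nicked calibration slope). Dividing by the sealed slope alone would understate every rate, and kcat with it.

6. Fit v = Vmax[S]/(Km + [S]) directly by nonlinear regression, using the individual replicates.

7. Divide Vmax by 0.1 nM to obtain kcat per second.

Enter Km and kcat on the record sheet with their confidence intervals, the buffer, the temperature and the full 2–80 nM range.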